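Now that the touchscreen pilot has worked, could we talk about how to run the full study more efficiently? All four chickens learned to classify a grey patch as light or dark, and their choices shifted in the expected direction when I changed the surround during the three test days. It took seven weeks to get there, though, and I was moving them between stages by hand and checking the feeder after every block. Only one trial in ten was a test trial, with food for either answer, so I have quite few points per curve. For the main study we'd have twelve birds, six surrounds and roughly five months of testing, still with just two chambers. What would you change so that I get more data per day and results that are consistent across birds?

I'd automate the training first, then raise the proportion of test trials and change how they're rewarded. With six birds per chamber, chamber time is your main limit.

- Let the software move birds between stages, for example after two sessions at 85% correct, and back after two below 65%. Repeat trials after errors during training to discourage side biases.
- Add a sensor that confirms food delivery and pauses the session if it fails, so a morning feeder check is enough.
- Run six daily slots of about 45 to 60 minutes per chamber, keeping each bird's time and chamber fixed. Use small rewards and intervals of two to three seconds, give the main meal afterwards, and track weight.
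- Raise test trials to about one in four. Return to fewer tests if training accuracy falls below 85%.
- From the first test day, reward "light" or "dark" relative to each bird's estimated shift for that surround. Over months, food for either answer can teach birds that those choices don't matter, while scoring even just the clearer test greys physically can pay them to cancel the illusion. Update the estimates after each trial, starting from pilot-based priors. Fix the shift at zero for the neutral training surround, and fit a shared decision bias that stays out of the reward boundary.
- Use about five greys per surround, concentrated around the pilot's switching points, where trials tell you most about the shift.
- Interleave all six surrounds in balanced blocks, so that drift doesn't masquerade as a surround effect.

At 240 trials a day, you'd get 60 tests per bird. Six surrounds by five greys by 40 repeats then takes 20 testing days, leaving room for slow learners and a full replication.

For consistency, match both screens with a photometer, recheck monthly, and clean them between birds. Fit all birds in one mixed model with individual biases and slopes, and plot the shift weekly, since three pilot days can't tell you whether it lasts. If it fades, return to sparse tests with training days in between, though that may only slow the decline.

The reward rule is unproven in chickens, so check that it recovers known shifts from simulated learners, then try the new schedule on the pilot birds for two weeks. That will show how many trials they'll do before filling up, and whether the effect survives more frequent testing.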